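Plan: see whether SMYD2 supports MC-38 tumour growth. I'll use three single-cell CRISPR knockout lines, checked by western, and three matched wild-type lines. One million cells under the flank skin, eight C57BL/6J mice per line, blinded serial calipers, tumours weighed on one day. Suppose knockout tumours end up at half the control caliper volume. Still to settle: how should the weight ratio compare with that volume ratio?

I'm comparing two measurements of the same lumps, so I need to ask whether anything makes a caliper cubic millimetre correspond to a different mass in the two groups. Tumour tissue is close to 1 mg per cubic millimetre, and any constant error in the volume formula cancels in a ratio.

The calipers also enclose skin and fur, which inflate small tumours proportionally more. As a rough example, halving the volume takes a 12 mm tumour to 9.5 mm. Removing 0.5 to 1 mm of covering from each gives a true ratio of about 0.46 to 0.48. The jaws compress soft tissue slightly too, but that would need to differ markedly between genotypes to matter.

At dissection, blotting removes fluid, air dries the surface, and attached fat adds mass. With tumours weighing hundreds of milligrams, prompt and consistent handling should keep these effects to a few percent. Necrotic tissue counts in both measurements unless a liquid centre drains, and the controls would have to lose a large part of their mass that way to hide a twofold difference.

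I also wonder about the flank, which gives colon cancer cells different stroma and immune surroundings from the bowel. That could influence how much SMYD2 matters and limits how far I can generalise. However, both groups share the site, and whatever it does to growth is already in the lump that I measure and then weigh. It gives me no reason to expect the two readouts to disagree.

I therefore expect the knockout-to-control weight ratio to be about 0.5, matching the volume ratio or perhaps falling slightly below it, with roughly 0.4 to 0.6 being unsurprising. I would compare the weights with caliper readings from the day of harvest, and take agreement as confirmation that the knockout tumours are about half the size.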